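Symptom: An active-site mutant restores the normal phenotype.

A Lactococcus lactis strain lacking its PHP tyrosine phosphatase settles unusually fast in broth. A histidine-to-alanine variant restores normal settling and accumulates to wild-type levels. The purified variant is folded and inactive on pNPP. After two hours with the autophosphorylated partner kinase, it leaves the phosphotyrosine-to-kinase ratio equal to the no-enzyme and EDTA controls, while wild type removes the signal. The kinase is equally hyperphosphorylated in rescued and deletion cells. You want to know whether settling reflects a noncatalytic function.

Diagnosis: The usual reading holds, and the result supports a noncatalytic function.

Rescue can mislead when a mutant has been judged inactive only on artificial substrates such as pNPP or phosphopeptides. A PHP enzyme lacking a metal-binding histidine may fail those assays and still dephosphorylate its protein partner. Here, however, inactivity was measured on the partner kinase itself, over a long incubation in which wild type worked. The cells agree, since settling recovers while the kinase remains hyperphosphorylated. Hidden activity toward the kinase does not explain this rescue.

Action: Proceed with the variant you have. There is no need to replace it with a catalytic arginine mutant. Quantify settling in independent cultures of the deletion carrying empty vector, the wild-type gene, or the variant. Present those measurements beside the abundance, folding, and cellular phosphorylation data. Report the in vitro result as the phosphotyrosine-to-kinase ratio divided by its no-enzyme value.

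State that normal settling requires the protein but does not appear to require dephosphorylation of the kinase. Limit that statement to the phenotype you measured.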